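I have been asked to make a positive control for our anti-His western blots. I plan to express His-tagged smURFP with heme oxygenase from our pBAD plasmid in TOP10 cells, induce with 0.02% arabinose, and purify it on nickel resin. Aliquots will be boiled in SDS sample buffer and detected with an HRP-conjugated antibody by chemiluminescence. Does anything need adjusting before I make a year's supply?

A hasty estimate of fluorescent protein from total yield could be far too high, because strong induction can leave most smURFP without biliverdin even with heme oxygenase present. If I needed fluorescence, I would compare loading and yield with tenfold less arabinose before scaling up.

My signal, though, comes from an antibody binding the His tag, and every chain carries that tag whether it holds biliverdin or not. Weaker induction would cost me protein without improving the control. I will induce with 0.02% arabinose, purify as planned, and freeze the aliquots.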